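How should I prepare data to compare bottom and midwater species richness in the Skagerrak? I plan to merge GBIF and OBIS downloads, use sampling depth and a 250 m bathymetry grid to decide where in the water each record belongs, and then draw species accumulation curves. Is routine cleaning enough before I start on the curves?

Best answer: Routine deletion of below-seafloor records could transform your curves. Across pooled northern European data, roughly half the records carrying a depth are deeper than their grid pixel, even when almost everything passes a 500 m contour check. Labs' findings vary, so randomly sample your records with depths and count known bottom dwellers and other taxa before and after pixel filtering, allowing for depth accuracy. A big drop in either means more than minor cleaning. Flag the failures instead of deleting them, leave them out of the habitat comparison, and publish separate contour and pixel losses beside your curves.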